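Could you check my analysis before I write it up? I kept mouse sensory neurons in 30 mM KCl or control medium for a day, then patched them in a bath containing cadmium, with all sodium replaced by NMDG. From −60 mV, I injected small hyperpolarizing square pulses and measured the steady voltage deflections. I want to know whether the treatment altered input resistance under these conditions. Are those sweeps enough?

Yes, those sweeps are enough. Square pulses can mislead when the question concerns firing, because a sudden onset can outrun sodium channel inactivation and conceal a deficit that slow ramps would expose. Your bath contains no sodium, and you are measuring a passive response with no spikes involved, so that concern does not apply.

For each cell, plot steady voltage change against injected current and fit the linear portion. The slope is input resistance. Compare those slopes between groups as usual, accounting for which culture each cell came from.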